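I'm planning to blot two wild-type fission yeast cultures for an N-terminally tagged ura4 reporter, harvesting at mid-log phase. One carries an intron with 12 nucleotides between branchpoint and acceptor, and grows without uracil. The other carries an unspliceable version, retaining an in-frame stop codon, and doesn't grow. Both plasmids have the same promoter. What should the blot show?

Predicting a band from a biological response can be risky, since a response may need far less material than an antibody does. Cells with undetectable US28 receptor still signal strongly, probably because a little almost saturates the machinery downstream. With ura4, an intron weakened until a splicing mutant cannot grow often leaves even wild type without a clear band, and blotting then needs an intermediate reporter.

That problem requires the growing strain to be living on marginal splicing. Yours isn't, because 12-nucleotide spacing splices efficiently. Your plate contrast comes from abolishing splicing in the other construct.

Use these same two cultures and load equal protein as usual. Expect a clear full-length band from the 12-nucleotide reporter and none from the unspliceable version, which may show a shorter tagged product.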